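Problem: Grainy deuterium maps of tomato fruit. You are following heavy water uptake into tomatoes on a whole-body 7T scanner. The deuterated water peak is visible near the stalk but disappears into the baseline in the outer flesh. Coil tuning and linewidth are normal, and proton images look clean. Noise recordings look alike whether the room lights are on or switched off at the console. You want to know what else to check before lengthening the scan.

Check the lighting with its circuit breaker off. The console may darken the lamps while leaving their drivers powered, so both recordings could contain the same interference near 46 MHz. Proton images cannot exclude this, because they sample another frequency.

1. Have facilities staff label the breaker, which may be in the technical room. Confirm that you may switch it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.
2. Load a phantom, close the RF door and record deuterium noise without transmitting, at fixed gain and bandwidth.
3. Cycle repeatedly through lights on, console off and breaker off. Inspect each channel's standard deviation and spectrum, plus the channel covariance.
4. Divide each standard deviation by its breaker-off value to obtain R. That state retains 1/R of the signal-to-noise ratio.

Unless the console setting proves equally quiet, keep the breaker off for all fruit scans, prescans and calibrations. The benefit depends on the room and may be nil. If excess noise persists, examine the door seal and other powered equipment.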